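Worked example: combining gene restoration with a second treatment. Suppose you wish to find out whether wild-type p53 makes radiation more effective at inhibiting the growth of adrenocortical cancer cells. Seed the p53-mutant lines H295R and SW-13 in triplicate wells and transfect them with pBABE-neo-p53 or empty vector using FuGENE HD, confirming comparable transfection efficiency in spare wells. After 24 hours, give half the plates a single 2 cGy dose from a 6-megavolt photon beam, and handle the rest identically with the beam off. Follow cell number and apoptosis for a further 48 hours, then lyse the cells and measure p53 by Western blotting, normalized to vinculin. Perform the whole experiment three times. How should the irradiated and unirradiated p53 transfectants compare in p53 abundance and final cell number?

The comparison depends first on how much damage the beam delivers. A dose of 2 cGy is 0.02 Gy, one hundredth of a conventional radiotherapy fraction. At roughly 30 to 40 double-strand breaks per cell per gray, that gives about one break per cell or fewer, mostly repaired within hours. Sensitive assays might detect brief signalling, but sustained p53 stabilization and substantial growth inhibition generally need doses in the gray range. Even low-dose hypersensitivity would probably cost only a few percent of the cells, and your blot comes two days after exposure.

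Transfection also does more than deliver the gene. FuGENE and incoming plasmid DNA can stress cells and activate the restored p53, raising the background against which this tiny dose must register. Both sets of plates share that stress, along with cooling and pH drift during transport, so none of these should create a difference.

The medium and plastic also act as dose build-up material. A 6 MV beam reaches its maximum dose at about 1.5 cm of water, so cells under a few millimetres of medium could receive appreciably less than intended. This matters for dosimetry, but here it would only reduce an already inadequate dose.

I would expect irradiated and unirradiated p53 transfectants to have essentially the same p53-to-vinculin ratio and final cell number. Both may grow less than the empty-vector cultures, but their similarity would not show that p53 fails to sensitize these cells. Check whether 2 Gy was intended, and use a series such as 0, 2, 4 and 6 Gy with proper build-up and backscatter, adding a lysate at 2 to 6 hours. At those doses, more p53 and fewer cells become reasonable expectations, and sensitization would appear as a larger proportional radiation effect with p53 than with empty vector.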